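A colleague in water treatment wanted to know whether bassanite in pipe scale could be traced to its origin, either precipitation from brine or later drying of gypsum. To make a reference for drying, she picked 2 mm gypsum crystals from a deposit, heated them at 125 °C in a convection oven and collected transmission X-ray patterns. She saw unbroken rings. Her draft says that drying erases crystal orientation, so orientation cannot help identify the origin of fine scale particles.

That conclusion would wrongly extend the behaviour of large crystals to fine particles. Her reference may itself have formed mostly from solution. In millimetre gypsum, released water apparently stays inside, whatever the airflow, and reprecipitates the interior as random bassanite. Intact outlines and parallel surface needles are no guarantee against this. Micrometre grains can dry with their orientation preserved.

The essential revision is to grind first and heat afterwards. She should sieve crushed, unheated gypsum to below 35 µm and hold it at 130 °C for one hour in an open dish, with whole crystals as controls. Dividing the percentage weight loss by 15.7 estimates conversion, provided the gypsum is clean. Losses close to 20.9% point to soluble anhydrite, which reverts rapidly in room air. The products belong under dry nitrogen.

She should then spread the fines on carbon-coated TEM grids using absolute ethanol and promptly record diffraction from multiple grains and areas, within roughly 3,000 electrons/Å². A porous, formerly single grain giving single-crystal spots would argue against her draft. Disappearance of weak odd-l h0l reflections marks beam-made insoluble anhydrite, and any new rings must be indexed because CaO can mislead her.

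The controls need pole figures from a full turn on an area detector, with 5° steps being suitable. Another crystal, heated for just 30 minutes at 100 °C and still transparent, should be examined in transmitted light for cavities and unaligned fibres, which would implicate retained water.

The revised draft should specify its cell. Bassanite's c-axis should derive from gypsum [101] in I2/a or I2/c, equivalent to [100] in C2/c, although only indexing the parent can confirm this.

Support for the size effect is still slim, and its threshold needs a thickness series examined by a single technique. Pipes are also damp and enclosed, so she should heat fines under those conditions before assigning an origin to real scale.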